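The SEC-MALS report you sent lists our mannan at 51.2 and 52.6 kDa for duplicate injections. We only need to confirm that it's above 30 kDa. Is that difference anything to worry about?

No, that difference is nothing to worry about. The two injections differ by 1.4 kDa, or about 2.7%, which is normal repeatability for SEC-MALS on a polysaccharide. Small differences in baselines and peak limits can easily account for it.

Both results are far above your 30 kDa limit. The mean is 51.9 kDa, and even a 10% systematic error, for example from the assumed dn/dc, would leave you at about 47 kDa, so there is no need for another injection.

Assuming these are the usual weight-average values, you can record the result as "Mw 52 kDa by SEC-MALS (duplicate injections, 51.2 and 52.6 kDa), meeting the requirement of greater than 30 kDa" and go ahead with the material.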